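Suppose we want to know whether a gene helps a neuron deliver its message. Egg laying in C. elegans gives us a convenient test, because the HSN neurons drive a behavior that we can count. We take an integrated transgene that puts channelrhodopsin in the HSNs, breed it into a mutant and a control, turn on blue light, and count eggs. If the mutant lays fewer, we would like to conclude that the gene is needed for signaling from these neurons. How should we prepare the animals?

Give them just one copy of the transgene. With the integrant wzIs30, some homozygotes develop abnormal HSNs, and a small percentage are visibly egg-laying defective, while heterozygotes have normal-looking neurons. That comes from watching worms at the bench, without formal counts. Other insertions are untested, so presume them neither harmless nor harmful.

You might object that the control carries the same transgene. But that cancels the damage only if both backgrounds suffer equally, and whether some mutants suffer more is unsettled. In one that does, you could mistake a badly built neuron for one that signals poorly.

So build two strains per genotype, one homozygous for the transgene and one without it. Both must be homozygous for lite-1 and every other mutation in the experiment. Mate transgenic males to nontransgenic hermaphrodites and pick the fluorescent daughters. Repeat the cross each time, since selfing brings homozygotes back. With another insertion, also inspect HSNs in unselected daughters, and replace the transgene if it leaves them abnormal. With wzIs30, go straight to counting eggs from those daughters.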